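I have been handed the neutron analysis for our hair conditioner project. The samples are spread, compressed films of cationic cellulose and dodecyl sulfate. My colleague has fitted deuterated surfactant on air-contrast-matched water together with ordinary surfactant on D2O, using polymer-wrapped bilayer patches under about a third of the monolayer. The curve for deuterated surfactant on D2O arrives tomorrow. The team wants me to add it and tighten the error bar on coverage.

A rushed answer would assign one coverage to three films that may not have the same coverage. Isotopic composition can affect what assembles under a monolayer, enough for a third of the surface to become nothing detectable. My colleague's curves each try one substitution, but their agreement cannot tell me what both substitutions do together. If I tie everything, the fit could hide a difference by warping the bound polymer.

First, I will simulate all three contrasts from zero to well above a third. For tomorrow's curve I will begin with only the monolayer and its bound polymer, deleting both the bilayer and the polymer below it.

Second, I need to know what each curve sees. I will calculate each layer's scattering length density as Σφᵢρᵢ, weighting component values by volume fraction and correcting for proton exchange. Deuterated bilayer is almost invisible in D2O, so tomorrow I will detect patches mainly through their cellulose.

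Third, I will share the chain, headgroup and bound-polymer parameters, requiring equal moles of chains and headgroups.

Fourth comes the step that matters most. The extended layers will have common thicknesses, but each contrast will get its own volume fractions, with zero allowed. I will compare that with a fully shared fit and keep the contrasts tied unless the improvement is clear.

Fifth, I will calculate the surfactant excess, Γ = Σφd/(N_A V), using each layer's surfactant fraction φ and thickness d, Avogadro's number and the molecular volume V. I will compare it with the air-contrast-matched measurement at Q = 0.01–0.03 Å⁻¹. More than about 4.2 μmol/m² supports extended structures for that composition alone.

I will write up any zero as "no extended structures resolved." The direction and size of any effect are not established for our polymer, so I will request repeat films and ellipsometry on each composition to help distinguish it from film variability or misassigned polymer.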